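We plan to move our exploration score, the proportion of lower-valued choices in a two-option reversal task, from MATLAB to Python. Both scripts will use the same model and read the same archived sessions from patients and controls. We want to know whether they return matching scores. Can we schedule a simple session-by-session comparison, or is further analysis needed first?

**Best answer:** A score with two contributors can mislead when the things being compared differ in the unwanted one. Protein gels, for instance, can seem to have weaker networks when trapped bubbles are probably what softens them.

Your score has such a contributor. After reversal, the lower-valued option is usually the old favourite, and habit can keep it popular for dozens of trials after values are relearned. More habitual people therefore seem more exploratory.

That may well be happening in your archive, but you are comparing scripts on identical choices. Every habitual choice reaches both, so habit cannot make equivalent scripts disagree. Schedule the simple comparison. Run each session through both with matching settings, subtract the scores, and trace any discrepancy to the code or the numerical fitting.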